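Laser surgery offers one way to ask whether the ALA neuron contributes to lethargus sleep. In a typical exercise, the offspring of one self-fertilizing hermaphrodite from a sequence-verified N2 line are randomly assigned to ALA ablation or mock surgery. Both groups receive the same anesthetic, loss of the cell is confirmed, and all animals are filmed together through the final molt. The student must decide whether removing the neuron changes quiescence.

Compare the two groups directly. Genetic background confounds sleep experiments when the manipulation comes in one strain and the control in another. This happens with stock-center ceh-17(np1), which also carries fln-2(ot611) and must be outcrossed before its reduced quiescence becomes visible. Here the animals are randomized siblings from a verified inbred line. No inherited variant tracks the treatment, so further genotyping and crossing are unnecessary.

Subtract images taken two seconds apart, and score changes below 1% of body size as quiescence, after checking that cutoff on paralyzed and awake animals. Calculate the proportion of quiescent frames in each ten-minute window. Treat still periods exceeding six seconds as sleep bouts, and report bout lengths, transitions, lethargus duration and the dependence of sleep length on preceding activity. Use the animal as the unit of replication, and inspect movement outside lethargus for surgical damage.

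ALA ablation is expected to reduce quiescence. Provided that general locomotion is intact, a reduction relative to the mock-operated siblings can be attributed to loss of the neuron.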